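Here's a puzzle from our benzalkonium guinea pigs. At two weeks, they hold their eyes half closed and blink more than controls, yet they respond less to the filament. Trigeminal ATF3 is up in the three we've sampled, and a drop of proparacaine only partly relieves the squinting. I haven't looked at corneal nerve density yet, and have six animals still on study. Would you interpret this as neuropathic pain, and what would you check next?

I would call it probable mixed inflammatory and neuropathic pain, with the neuropathic part still unproven. The findings fit together: benzalkonium can impair the endings that detect touch while surviving or injured fibers fire spontaneously. ATF3 supports neuronal injury, although it doesn't establish pain.

Two weeks may also be too early to judge. With continued 0.2% benzalkonium plus scopolamine, guinea pig corneas tend to be injured and numb around day 10, then hypersensitive by day 21. Your regimen may behave differently, so retest before reading the numbness as lasting denervation.

The proparacaine result is the weakest evidence. Residual squinting could come from activity in the ganglion or brainstem, but also from incomplete block, swollen lids or inflammation inside the eye. I would use the six animals in this order, keeping induction unchanged.

1. Examine them with a slit lamp and fluorescein. An ulcer, corneal edema, lid swelling or anterior chamber reaction could explain the squint and would need veterinary attention. Repeat this and the filament test twice weekly through at least day 21, welfare permitting. Rising sensitivity as the cornea clears would point to a passing injury phase.
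2. From about day 21, compare 0.5% proparacaine with saline on separate days, treating both eyes. Film before dosing and from about 2 to 10 minutes afterward, score eye opening blind, and then confirm that the touch reflex is absent. Squinting despite a verified block in a quiet eye suggests a source beyond the surface.
3. On another day, count blinks and wipes after a mild cold or hypertonic saline drop, alongside controls. An exaggerated response despite poor touch sensitivity supports sensitization of the remaining fibers.
4. If time allows, cross over systemic gabapentin, meloxicam and vehicle, with about three days between them. Relief with meloxicam favors inflammation, while relief with gabapentin is supportive but not specific. Monitor activity, since sedation also changes eye opening.
5. Collect corneas for beta III tubulin whole mounts and an inflammatory cell stain, and ganglia for ATF3 in the ophthalmic region, with matched controls. Nerve density is your main missing measurement, and I would expect it to be reduced. Save the brainstems too.

The most persuasive test is whether pain outlasts the surface injury. I would take tissue from three animals after these tests, stop benzalkonium in the other three, and follow them for two to four weeks. Persistent squinting after staining clears would justify a properly sized withdrawal study.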